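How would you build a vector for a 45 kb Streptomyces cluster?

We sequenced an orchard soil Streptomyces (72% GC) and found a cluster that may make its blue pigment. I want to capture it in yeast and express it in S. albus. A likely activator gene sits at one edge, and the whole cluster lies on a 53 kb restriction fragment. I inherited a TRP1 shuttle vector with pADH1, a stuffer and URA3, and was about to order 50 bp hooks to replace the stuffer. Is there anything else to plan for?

If you can amplify the flanks, use arms of about 1 kb placed outside the whole pADH1-URA3 cassette. Short hooks can leave you with no clones, probably through weak recombination, and the gap after the promoter accepts only about 130 bp. Dropping URA3 to use long arms mostly gets you empty vector. This arrangement avoids both problems:

backbone – left arm – pADH1 – PmeI – URA3 – right arm – backbone

If yeast simply joins the cut ends, URA3 switches back on and 5-fluoroorotic acid (5-FOA) kills the cell. If both arms recombine, your cluster takes the cassette's place and the cell lives. The arms need not be at the tips.

1. Pick boundaries that keep the full upstream regions of the outer genes. Clipping your activator's promoter could silence the cluster.
2. Amplify about 1 kb at each boundary, within the 53 kb fragment. Preserve the arms' genomic order and orientation.
3. Remove the stuffer by overlap PCR, leaving a short linker containing PmeI. Choose another site if PmeI cuts either arm or the backbone.
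4. Delete the old cassette from the backbone, then insert the arms and new cassette by overlap assembly.
5. Linearize, and transform spheroplasts with 0.1–0.2 µg vector plus 2–4 µg digested genomic DNA. Plate on medium lacking tryptophan and containing 1 mg/ml 5-FOA.
6. Run PCRs for the left end, middle and right end, however few colonies appear. Recover positive plasmids and confirm them by digestion. If most are empty, check that yeast carrying the uncut construct are sensitive to 5-FOA.

I can't promise a success rate, as the evidence is sparse and doesn't separate arm length from arm position. Short hooks do work for some clusters and are cheaper, but I would spend the few extra PCRs.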